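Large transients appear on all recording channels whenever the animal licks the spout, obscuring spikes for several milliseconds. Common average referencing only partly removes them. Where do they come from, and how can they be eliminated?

The likeliest source is electrical: tongue contact completes the lick detector's circuit or introduces a junction potential from the metal spout. Its size varies across electrodes, so subtracting the average leaves a residue.

Record with the detector disconnected. If the transients vanish, switch to infrared lick detection. If they remain and coincide with contact, use an electrically isolated plastic or glass spout.

If they persist during licking with the spout withdrawn, suspect movement or jaw muscle activity. Secure the headstage and cable, check the ground connection, and move the reference away from muscle.

For existing data, try a local median reference or regress the common signal out of each channel separately. Interpolate across whatever remains before filtering, and treat those intervals as missing so they don't resemble inhibition.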